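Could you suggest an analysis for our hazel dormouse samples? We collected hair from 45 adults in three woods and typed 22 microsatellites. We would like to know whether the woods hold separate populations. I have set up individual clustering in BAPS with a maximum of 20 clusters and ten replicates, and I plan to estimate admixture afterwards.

The maximum number of clusters in BAPS also governs how finely the genotypes are divided when the search begins. With a thousand or more animals, a modest maximum produces big starting clusters that can permanently swallow small, weakly distinct populations. That calls for a site-level score to check against and often a maximum in the hundreds.

You have 45 animals. A maximum of 20 already allows starting clusters of two or three dormice, so the start is fine enough and your settings can stay.

Run the ten replicates and keep the partition with the highest log marginal likelihood. Confirm that the leading runs agree on membership and that the number of clusters is comfortably below 20. Then compare the assignments with the three woods. Check any very small cluster for close relatives, because a family can look like a population. Estimate admixture from the retained partition, and report the maximum, replicate count and best score. If you get a single cluster, say that these markers and samples detected no subdivision.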